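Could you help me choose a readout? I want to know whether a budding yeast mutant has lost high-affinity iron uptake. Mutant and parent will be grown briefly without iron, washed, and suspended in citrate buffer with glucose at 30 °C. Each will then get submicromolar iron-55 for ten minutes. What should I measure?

Judging an importer by the metal found in cells can mislead. Over generations in sufficient medium, yeast may buffer its iron content, and uptake mutants can show normal iron with only molybdenum raised. That masking, though, concerns a stock built up during growth with plenty available.

Your cells start with no labelled iron and have only minutes to acquire it, at a concentration where entry depends on the high-affinity system. The label therefore reports the very activity you care about.

Measure the iron-55 directly. Collect the cells on filters, wash, and count by scintillation. Subtract a matched sample kept on ice, and compare uptake per cell per minute with the parent's.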